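In 6% acetic acid, phosphopeptides bearing tandem mass tags can wash through an iron-chelate tip that would retain their untagged forms. Milder acid improves recovery, possibly by competing less for the metal. The tag never alters the phosphate, which illustrates a broad rule: binding assumptions must be re-established after a molecule is modified.

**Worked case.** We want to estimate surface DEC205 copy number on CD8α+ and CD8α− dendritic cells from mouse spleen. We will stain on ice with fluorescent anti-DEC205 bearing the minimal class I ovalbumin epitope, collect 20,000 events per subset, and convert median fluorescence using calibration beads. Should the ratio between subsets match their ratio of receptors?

The calculation lends a derivative the specificity of its parent. However, an appended group can change overall binding while sparing the recognition site. The antibody's binding site, like the phosphate, remains functional, and the epitope, like the tag, is the overlooked variable. In this system binding is gained, so changing the acid offers no model for a cure. Both counts will be inflated, the lower one proportionally more, making the subsets look too alike.

The reason is that the coupled minimal epitope attaches to dendritic cells itself, even on ice and with DEC205 blocked. Count receptors with cargo-free antibody, titrated to saturation. To assess the conjugate, pretreat for 15 minutes with either 15 µM free peptide or 100 µg/ml unlabelled antibody, and calculate each fraction blocked as (unblocked − blocked)/(unblocked − background). If the probe must carry antigen, fuse full-length ovalbumin genetically and confirm complete receptor blockade.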